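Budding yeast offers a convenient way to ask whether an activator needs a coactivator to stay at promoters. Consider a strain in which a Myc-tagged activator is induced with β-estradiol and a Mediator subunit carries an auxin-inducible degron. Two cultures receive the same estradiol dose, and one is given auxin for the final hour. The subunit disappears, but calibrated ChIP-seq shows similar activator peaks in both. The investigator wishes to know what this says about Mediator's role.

Establish equal amounts of nuclear activator before interpreting the peaks. Quantify the Myc tag by immunoblot after the full induction and auxin schedule. If the cultures differ, induce auxin-treated cells across a range of estradiol concentrations and choose the one that gives the control's protein level. Then repeat the ChIP, confirming the match and the depletion in those same cultures.

This is necessary because the transgene is itself transcribed by the machinery being disturbed, and the direction of change is hard to predict. In mammalian cells, a few hours of CBP/p300 degradation can actually raise doxycycline-induced expression. That observation is limited to one line, and only measurement will show what happens in yeast.

Away from saturation, twice as many molecules binding half as well give about the same peak. Calibration with foreign chromatin cannot separate these contributions, and dividing by abundance assumes a linearity that binding often lacks. If peaks at Mediator-rich promoters survive at matched abundance, the subunit is largely dispensable for retaining the activator during that hour.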